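Can a defence work and still fail its test completely? A weakened bacterial CRISPR system can give no protection in a phage plaque assay while still rejecting most incoming plasmids. Repeated rounds of infection probably overwhelm it. A challenge suited to the intact system makes partial function look like none. Keep that in mind as we plan some worm work.

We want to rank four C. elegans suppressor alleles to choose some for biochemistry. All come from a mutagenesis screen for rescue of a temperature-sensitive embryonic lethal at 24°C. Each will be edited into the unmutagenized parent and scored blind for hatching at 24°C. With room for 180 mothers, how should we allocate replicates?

Before dividing by four, ask who could pass this test. The original isolates could, but they may have had help from other variants. Our single edits resemble the weakened defence, and 24°C is their plaque assay. Several might tie near zero, and extra mothers would do little to separate them.

A real suppressor in a clean background can look inactive at the screening temperature and work half a degree below it. So spread your replicates across temperatures. First find where the parent starts yielding survivors. If that is 23°C, use 24, 23.5 and 23°C. Parent, four isolates and four edits allow six mothers per strain at each. Rank within temperatures, and repeat with independent edited lines.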